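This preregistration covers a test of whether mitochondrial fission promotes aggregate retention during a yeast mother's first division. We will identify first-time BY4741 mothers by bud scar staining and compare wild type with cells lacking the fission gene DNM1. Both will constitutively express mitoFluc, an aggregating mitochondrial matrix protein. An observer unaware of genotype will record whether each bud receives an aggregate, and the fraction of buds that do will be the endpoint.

Interpretation will wait until mitochondrial marker images have been classified as tubular or net-like. In BY4741, dnm1Δ keeps mitoFluc aggregates mainly in nets and lowers inheritance, whereas dnm1Δ fzo1Δ, which also lacks a fusion gene, stays tubular and raises inheritance above wild type. The single deletion alone would thus overstate how well mothers manage without remodeling.

Finding nets will trigger addition of the double mutant, scored identically. We will report both mutants against wild type and ascribe any defect in the double mutant to losing fission and fusion together.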